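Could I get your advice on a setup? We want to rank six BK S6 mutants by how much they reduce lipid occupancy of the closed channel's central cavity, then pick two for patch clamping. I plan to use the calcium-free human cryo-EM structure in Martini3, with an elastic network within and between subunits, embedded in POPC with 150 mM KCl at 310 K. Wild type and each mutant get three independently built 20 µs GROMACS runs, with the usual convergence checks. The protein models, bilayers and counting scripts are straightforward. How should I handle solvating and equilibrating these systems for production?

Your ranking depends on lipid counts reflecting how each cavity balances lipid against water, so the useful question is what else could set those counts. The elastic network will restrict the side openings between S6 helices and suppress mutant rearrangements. It may also decide how much water stays inside. Tails should enter a dry hydrophobic cavity much more readily than a wet one, so hydration could outweigh any of your substitutions, and agreement among replicas would not show that it was right.

Which state the model adopts is a finding from simulation experiments and can't be worked out from the setup. On thin evidence, calcium-free BK in Martini3 remains hydrated for tens of microseconds with very little lipid inside, possibly because the network prevents the narrowing that accompanies dewetting in atomistic runs. Deleting the water once is unlikely to help, because it can return from the cytoplasm.

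I would give each construct a maintained dry condition alongside the ordinary wet one. Empty the cavity and apply a repulsive flat-bottomed sphere to water alone, using a radius of −1.1 nm in GROMACS with the water reference coordinates at the cavity centre. Keep it on in production, with weak backbone restraints in both conditions, and verify the water counts. Pick the two mutants that most reduce tail occupancy in the dry pore, bearing in mind that this cannot show how a mutation changes dewetting itself.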